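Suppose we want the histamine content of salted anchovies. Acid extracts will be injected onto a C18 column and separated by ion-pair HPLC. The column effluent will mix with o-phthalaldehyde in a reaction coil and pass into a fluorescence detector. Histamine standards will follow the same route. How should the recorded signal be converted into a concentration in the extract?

Peak number depends on what travels through the column. Histamine labelled beforehand with 1-pyrenesulfonyl chloride gives three peaks on C18 in acetonitrile and water. Here it travels unlabelled, as one band, and meets the reagent only when separation is over. One band therefore makes one peak. At fixed flow and reaction conditions, fluorescence follows the amount in that band, so within the linear range its area is A = kC + b. Fit the slope k and intercept b from standards, integrate the single histamine peak, and calculate the concentration as C = (A − b)/k.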